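A summary that merges different behaviours can misrepresent them all. Honey bees may spend equal time under green and ultraviolet lamps although most walk into green first, probably because ultraviolet keeps its visitors longer. Anyone who saved only total times would see indifference, and could never recover the preference underneath.

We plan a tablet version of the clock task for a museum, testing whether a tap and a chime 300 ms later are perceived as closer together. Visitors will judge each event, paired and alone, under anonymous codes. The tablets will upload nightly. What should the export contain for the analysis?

Exporting block averages would erase distinctions, just as the bees' totals do. Our hidden behaviours may be correct reports and reports of the wrong event, which occur in the standard task. Should visitors confuse events on 6% of trials, each mean would move inward by about 18 ms. Baseline-corrected means cannot distinguish that from perceptual binding, so the export must support trial-level modelling.

1. Save every report untrimmed, with visitor code, condition, requested event and true event times.
2. Include all baseline trials, to fix each visitor's sensory means and variances.
3. Fit null, false-report mixture and causal-inference models to each visitor, and compare AIC.
4. Report the estimated error rate, how many visitors favour each model, and group results with and without those favouring false reports.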